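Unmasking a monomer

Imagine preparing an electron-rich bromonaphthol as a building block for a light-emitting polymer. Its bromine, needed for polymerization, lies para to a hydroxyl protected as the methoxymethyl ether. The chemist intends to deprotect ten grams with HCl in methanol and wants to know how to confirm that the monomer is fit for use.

Test a few milligrams first. Methanolic HCl replaces some bromine with hydrogen or chlorine in a bromoaminocatechol ether brominated para to its protected hydroxyl. Should this naphthol prove similarly vulnerable, NMR splitting would not expose the chloride.

Compare the worked-up crude with starting material by liquid chromatography–mass spectrometry. From the deprotected product's bromine-79 ion, look 78 units lower for debromination and 44 lower for the chloride, with its 3:1 isotope pair. If cleavage is complete and neither forms, keep HCl. If either forms, try HBr generated from acetyl bromide in cold methanol, and retest before scaling up.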